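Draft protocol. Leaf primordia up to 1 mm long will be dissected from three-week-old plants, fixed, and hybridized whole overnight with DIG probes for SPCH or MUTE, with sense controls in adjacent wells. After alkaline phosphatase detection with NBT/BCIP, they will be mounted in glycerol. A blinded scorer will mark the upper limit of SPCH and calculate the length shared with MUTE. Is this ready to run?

Comments. Not yet, because the scoring treats the last visible signal as the last expressing cell. Anything too faint to register gets counted as absent, and neither blinding nor a negative control can reveal that omission.

For SPCH this is a real risk. The purple precipitate shows the strong basal zone but can miss lone cells farther up, probably through lower sensitivity. Your scorer would put the limit too low and report too little overlap with MUTE. Some species may be little affected, but these slides couldn't tell you whether yours is one. Keep the separate hybridizations, and replace the detection with amplified fluorescence:

1. Following the stringency washes, quench with hydrogen peroxide and block.
2. Incubate with mouse anti-DIG and then peroxidase-conjugated goat anti-mouse, washing after each.
3. Develop with Alexa Fluor 488 tyramide, adjusting antibodies and time so that the sense wells stay blank.
4. Leave for two days in 1% Calcofluor White in ClearSee (10% xylitol, 15% sodium deoxycholate and 25% urea, w/v).
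5. Mount in ClearSee and take confocal stacks of the full length, acquiring channels sequentially.
6. Have the scorer mark every epidermal cell containing clustered dots, and derive the limit and overlap from those positions.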